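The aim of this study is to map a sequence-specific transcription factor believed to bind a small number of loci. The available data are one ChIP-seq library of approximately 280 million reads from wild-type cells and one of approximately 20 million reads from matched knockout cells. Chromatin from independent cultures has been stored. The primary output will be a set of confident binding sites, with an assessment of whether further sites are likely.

A single MACS2 run on all reads could understate the number of sites by about half, because internal scaling across a fourteenfold depth difference does not behave like subsampling.

The primary analysis will therefore use five pseudo-replicates, each a random 10% of the ChIP reads, drawn with different seeds before duplicate removal. Each will be called against the knockout at q = 0.05. As the generality of the loss is unknown, the full library will be called diagnostically. It will not define the confident set if it yields fewer peaks.

Completeness will be tested by calling each pseudo-replicate with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation estimate of fragment length. Every pair will undergo irreproducible discovery rate analysis, and peaks consistently passing 0.01 will be retained. Concordance with the primary calls will be taken as evidence that stringency has not shortened the list. Discordance will prompt trials at other depths.

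Sites noticed only by inspecting tracks will be reported separately. The stored chromatin will provide confirmation by ChIP-qPCR against the knockout.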